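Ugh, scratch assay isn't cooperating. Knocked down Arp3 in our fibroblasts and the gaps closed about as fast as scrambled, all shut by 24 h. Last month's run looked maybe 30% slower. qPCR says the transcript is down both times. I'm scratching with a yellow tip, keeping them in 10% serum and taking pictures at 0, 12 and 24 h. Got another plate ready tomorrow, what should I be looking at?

Look at the first 12 hours, with proliferation suppressed. By 24 h a closed gap hides any difference in speed, and in 10% serum, division helps fill it. Start by measuring your existing 12 h images from both runs as distance advanced per edge, since percent closure depends on starting width and yellow tip scratches vary a lot.

For tomorrow, move the confluent cells to 0.5 to 1% serum tonight. If they tolerate that poorly, keep the serum and give mitomycin C at about 10 µg/ml for two hours, then wash before scratching. Rinse off debris and image the same marked positions every two to three hours up to 12 h, or every 10 to 15 minutes if you have a stage incubator. Use at least three wells per condition with matched confluence, and compare slopes while the gaps are still open. A ruler helps keep scratches straight, and culture inserts would give more uniform gaps on future plates.

The next suspect is leftover protein, which could also explain the difference between runs. The Arp2/3 complex can persist well after the transcript falls, so lyse a sister well at scratch time and blot for Arp3. If plenty remains, wait 72 to 96 h after transfection or add a second round, assuming you're using siRNA.

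It's also possible that the knockdown works and closure barely changes, because fibroblasts can migrate without Arp2/3 using filopodial protrusions. Fix a well at four to six hours and stain with phalloidin. Spiky edges without broad lamellipodia would suggest you have functional depletion. If you have spare control wells, add 100 µM CK-666 alongside a DMSO control. If that slows closure and your knockdown doesn't, suspect incomplete depletion.

If both remove lamellipodia but the gaps still close normally, switch to tracking sparse cells on fibronectin for speed and persistence, with lamellipodial area as a second readout. I'd treat last month's 30% as unconfirmed until it repeats.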